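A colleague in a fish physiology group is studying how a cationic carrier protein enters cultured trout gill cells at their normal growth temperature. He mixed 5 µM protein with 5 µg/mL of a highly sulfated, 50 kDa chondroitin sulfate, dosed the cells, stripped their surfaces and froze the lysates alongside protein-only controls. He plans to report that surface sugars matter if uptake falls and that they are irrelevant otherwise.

The second conclusion would not follow. Like heparin, highly sulfated chondroitin can increase uptake at low doses and block it at high ones. The likely cause is that long chains bundle surplus protein into particles that cells endocytose, beyond the reach of surface stripping.

His mixture contains 5/50 = 0.1 µM chains, or fifty proteins per chain. He should find each chain's capacity by calorimetry, or roughly from the magnitude of its charge divided by the protein's. Above all, he should test doses on both sides of that capacity, continuing until sites exceed protein at least threefold. Arithmetic cannot replace this series, since a low dose may also inhibit, and the sparse existing evidence may not carry over to fish cells.

Any rise calls for light scattering on unfiltered mixtures, a short-chain comparison, and a repeat at 4 °C with its own protein-only control. He must verify that chilling stops endocytosis in these cold-tolerant cells. Particles, no short-chain boost and reversal in the cold would support aggregate uptake. Heparinase can test the role of surface heparan sulfate separately.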